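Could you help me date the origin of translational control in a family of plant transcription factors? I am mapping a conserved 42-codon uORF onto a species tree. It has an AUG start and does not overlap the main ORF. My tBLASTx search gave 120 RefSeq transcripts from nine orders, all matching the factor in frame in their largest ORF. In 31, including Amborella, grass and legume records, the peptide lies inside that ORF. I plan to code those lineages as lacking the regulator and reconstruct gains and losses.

Your 31 fusions out of 120 give a ratio of 0.26, which a genuine regulator can reach through fused splice variants, even across distant lineages. Coding them as absences could manufacture gains and losses. An N-terminal segment can score similarly, so the role is unresolved.

First, calculate fused / (fused + separate) for known plant regulators using your search settings and release. Confirm that they fall below the working cutoff of 0.3, since support near that value comes from only one family.

Second, inspect each species' isoforms and protein records. Code a separate uORF as present wherever one occurs, record fusion as another character, and treat sparsely sampled species with only fused records as unknown.

Third, confirm that one peptide region is conserved in at least three orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. Either role could produce that constraint.

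Finally, compare reporters carrying the native leader and a frameshift of the conserved region, restored before the stop. Divide control-normalized activity by normalized mRNA. Higher mutant translation supports repression, and a null result settles nothing. Until then, your tree dates only the sequence arrangement.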